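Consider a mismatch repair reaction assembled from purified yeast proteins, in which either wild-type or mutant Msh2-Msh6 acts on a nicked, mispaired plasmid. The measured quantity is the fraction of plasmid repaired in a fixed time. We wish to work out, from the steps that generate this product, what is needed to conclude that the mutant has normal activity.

Repair yield depends on Mlh1-Pms1 activation, and activation can depend jointly on mutation and salt. Equal yields at one concentration therefore need not imply equal yields at another. One mutant is known to bear this out: S1036P repairs normally at 100 mM KCl, but activation and repair fall at 140 mM, where wild type still functions. Detecting this requires both proteins at both concentrations, with stock salt included in the totals. Locating the fault requires measuring nicking at both as well. Hence conclude proficiency only when all four comparisons agree, and only for those conditions.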